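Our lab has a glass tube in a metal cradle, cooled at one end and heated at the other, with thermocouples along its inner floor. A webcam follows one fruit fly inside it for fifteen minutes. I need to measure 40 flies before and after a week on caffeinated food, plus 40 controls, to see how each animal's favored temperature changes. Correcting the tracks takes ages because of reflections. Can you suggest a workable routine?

You can probably drop the tracking altogether. You need each fly's chosen temperature, and an unaccompanied fly generally finds that in about three minutes. One observation then should closely match your fifteen-minute result.

Confirm this in your tube, because the timing rests on little data from flat runways. Read about twelve flies at each of 3, 10 and 20 minutes, including caffeine-fed ones. Choose a longer wait only if the readings shift enough to obscure the change you care about.

For the experiment, stabilize the gradient, admit a fly, and leave it undisturbed for three minutes. Note its position once and interpolate between the neighboring thermocouples. Remove it and verify the gradient.

The main gain is in scheduling. Flies favor more warmth as their day goes on, so a morning baseline and an evening retest could mimic a caffeine effect. With ninety seconds of handling, a two-hour window holds 26 short trials, compared with seven of your current ones. Test twenty flies on each of four afternoons, interleave the groups, and retest each fly at its original time a week later.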